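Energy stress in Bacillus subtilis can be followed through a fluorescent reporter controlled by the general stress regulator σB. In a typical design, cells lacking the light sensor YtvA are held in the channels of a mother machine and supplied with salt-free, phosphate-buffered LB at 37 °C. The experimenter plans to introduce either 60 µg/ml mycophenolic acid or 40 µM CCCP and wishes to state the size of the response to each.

Each drug needs its own reading time. In these cells and conditions, CCCP produces a transient signal that is half-maximal within thirty minutes. Mycophenolic acid takes about three hours to get halfway, and its signal persists. Reading both early underestimates mycophenolic acid, while reading both late misses the CCCP peak.

Run a pilot with solvent controls, timed from drug arrival as measured with dye. Image every ten minutes for at least ten hours. Score the early CCCP peak and the observed mycophenolic acid plateau. These timings need not transfer, so repeat the pilot whenever the dose, strain, medium or device changes.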